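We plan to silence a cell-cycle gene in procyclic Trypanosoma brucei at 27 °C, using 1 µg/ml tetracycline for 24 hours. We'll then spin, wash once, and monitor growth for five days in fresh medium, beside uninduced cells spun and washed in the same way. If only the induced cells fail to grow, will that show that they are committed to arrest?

Best answer: Centrifugation damage is the obvious objection, but your washed control covers it. What it doesn't cover is reliance on one wash to cancel a dose of unknown excess. If a small fraction of a dose suffices for the response, the traces left behind may sustain it.

Your cells might thus still be making double-stranded RNA, and you would mistake ongoing silencing for commitment. In procyclics this is only a suspicion. Measure target mRNA after washing: it should return if silencing has ended.

The useful precedent is VSG RNAi in bloodstream forms. There, doxycycline at roughly 300 pg/ml arrests fully yet washes out sufficiently for recovery, whereas tetracycline requires around 2 ng/ml and seems less reproducible. Borrow the approach and establish your own dose. In tetracycline-free serum, try doxycycline from 0.03 to 3 ng/ml, extending the range if necessary. Use the lowest concentration that consistently matches your routine induction, and claim commitment only if arrest persists after the mRNA returns.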